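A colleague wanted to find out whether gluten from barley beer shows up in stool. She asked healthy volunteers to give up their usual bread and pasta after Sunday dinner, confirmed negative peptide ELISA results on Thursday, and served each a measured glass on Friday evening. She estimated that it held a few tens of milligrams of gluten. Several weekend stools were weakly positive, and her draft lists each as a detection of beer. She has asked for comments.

Stool excretion of gluten is intermittent after the gram quantities in a normal diet. Peptides can vanish for several days and return a week or more after the last meal, at the low levels also expected from a small fresh intake. Thursday's screen therefore did not demonstrate clearance.

The weekend samples were collected six or seven days after ordinary eating ended, within a window lasting at least eight days. They also fit the roughly 0.5–3 days allowed for a small dose. The draft should relabel them "indeterminate, possible carryover" and show the rate with and without crediting them. Because everyone shared one schedule, it should conclude that the beer's contribution cannot be isolated.

I recommend repeating the work with a two-week gluten-free lead-in ending in negative stools. That length is a precaution, and the windows come from scant capsule data that may not transfer to beer. A group treated identically but served water would provide a check. With positive fractions q for beer and c for water, estimated detection is (q − c)/(1 − c), assuming independence.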